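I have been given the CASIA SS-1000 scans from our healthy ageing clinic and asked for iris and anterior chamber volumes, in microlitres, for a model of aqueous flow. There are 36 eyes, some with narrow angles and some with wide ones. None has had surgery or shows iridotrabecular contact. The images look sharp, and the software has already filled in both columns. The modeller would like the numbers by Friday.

The model needs absolute volumes, so I can't just forward that export. Pigment dims the iris root, the pupil margin merges with the lens, and the software tends to clip both even on sharp images. I expect the iris to read about 7-10% low and the chamber only about 1% high. Averaging repeats would preserve the error.

I'll open every radial slice in both angle groups. My priority is extending the root to the ciliary body junction, since peripheral tissue contributes most volume. Then I'll restore the pupil margin and posterior pigment epithelium, bring the recess to its true apex, and fix the anterior lens surface.

Once a colleague has checked my outlines, I'll recompute V ≈ (π/N) Σ(A × r) over the 2N halves of my N slices, with A the outlined area and r its centroid's distance from the scan axis. A shrinking iris, or a chamber shifting beyond a few percent, means rechecking.

If Friday comes first, I'll send labelled estimates, adding 3-3.5 µL to each iris and taking 1% off each chamber, and ask the modeller to try iris corrections from 0 to 8 µL.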